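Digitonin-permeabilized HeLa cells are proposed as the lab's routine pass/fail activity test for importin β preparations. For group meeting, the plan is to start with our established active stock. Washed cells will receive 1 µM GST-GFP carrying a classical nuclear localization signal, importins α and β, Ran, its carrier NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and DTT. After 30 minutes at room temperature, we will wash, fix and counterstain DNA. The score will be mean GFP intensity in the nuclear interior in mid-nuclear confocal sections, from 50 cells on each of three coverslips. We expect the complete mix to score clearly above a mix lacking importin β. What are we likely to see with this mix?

Let's follow the cargo and see whether anything is missing. Importin α binds the classical signal, importin β carries the complex through the pore, and nuclear RanGTP releases it. You supply Ran, NTF2 to bring it in, and an energy system to sustain the GTP supply. The exchange factor RCC1 stays on chromatin after digitonin, and a pool of RanGAP stays attached to the pores, so the cycle should run without cytosol. Recycling importin α needs CAS, which may be partly washed out, but with α supplied externally that should affect the final yield more than whether import happens. The buffer and half an hour at room temperature suit the reaction.

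Could the control be bright too? GST-GFP dimerizes to roughly 110 kDa, which is too large to diffuse appreciably into intact nuclei in that time. Some endogenous importin β will survive the wash and may support a little import, but most of the soluble pool is gone, so adding active stock should give much more. A damaged envelope would let cargo leak in, but wouldn't concentrate it, and free cargo would wash out again.

Then there's whether the score could mistake docking for import. Cargo stuck at pores makes a bright rim, but you're measuring the interior in mid-nuclear confocal sections, which separates the two. Properly imported cargo is too large to escape much during the final wash. Fifty cells on each of three coverslips should be ample for a large difference and will show how much the coverslips vary.

So I'd expect clear nucleoplasmic GFP with the complete mix, probably with darker nucleoli and some rim staining, well above the dim nuclei in the mix lacking importin β. Go ahead with the active stock as planned.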